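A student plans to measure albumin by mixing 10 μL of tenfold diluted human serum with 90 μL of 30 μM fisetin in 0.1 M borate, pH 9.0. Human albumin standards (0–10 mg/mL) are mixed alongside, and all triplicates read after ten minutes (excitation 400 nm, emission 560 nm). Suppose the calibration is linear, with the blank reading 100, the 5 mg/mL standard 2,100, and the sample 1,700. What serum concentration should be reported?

Consider what the fisetin experiences once you mix the well. It is at 27 μM and meets roughly 6 μM albumin in your sample, or 7.5 μM in the 5 mg/mL standard. Some of it enters a binding pocket, where shelter from water makes it much more fluorescent. This is noncovalent binding, which should settle about as quickly as you can mix, well within ten minutes.

During the wait, the fisetin is partly deprotonated at pH 9, and flavonols can oxidise in alkaline solution, so the signal could drift. However, borate complexes the catechol group that is most vulnerable to oxidation, which should slow that loss. Your standards also spend the same ten minutes in the same buffer, so any shared fading is built into the calibration. To cause even a 5% error with a one-minute difference in timing, the signal would need to change by about 5% per minute. That is unlikely under these conditions, and gradual fading over an hour would hardly matter.

In serum, fisetin also meets globulins, along with fatty acids and bilirubin that could compete for albumin or absorb light. But the serum is diluted a hundredfold in the well, absorption by ordinary serum is small at that dilution, and albumin is the dominant binding protein. Nothing you describe suggests the marked jaundice, haemolysis or lipaemia that would make interference a serious concern.

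Subtracting the blank gives 2,000 units for 5 mg/mL, or 400 units per mg/mL. Your sample gives 1,600 net units, so the diluted serum contains 4.0 mg/mL. Standards and sample share the 10 μL into 100 μL step, so only the initial tenfold dilution needs correcting. Report a serum albumin concentration of 40 mg/mL, which is 40 g/L or 4.0 g/dL.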